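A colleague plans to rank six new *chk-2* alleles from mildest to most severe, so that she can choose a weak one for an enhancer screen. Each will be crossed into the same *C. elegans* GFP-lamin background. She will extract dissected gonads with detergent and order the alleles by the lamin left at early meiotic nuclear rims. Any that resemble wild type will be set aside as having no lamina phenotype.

Ranking by detergent resistance picks out strong defects, such as complete loss of CHK-2, but it can put partial defects level with wild type. In these gonads, some partial phosphorylation mutants extract normally while failing to lower their rim-to-interior lamin ratio normally at meiotic entry. She could set aside the very allele she wants.

She should also image around five unextracted gonads for each allele and for tagged wild type. From coded single confocal planes, she should calculate background-subtracted rim intensity over interior intensity, then divide each gonad's transition-zone mean by its mitotic mean. Once wild type is confirmed to fall below one, each allele can be compared with it, with gonads as replicates. Wide confidence intervals call for more gonads before any order is assigned.

Alleles that block both the fall and extraction belong in the severe group. Those matching wild type on both have no effect detectable by these assays. Those that extract normally but show a shallower fall are partially defective, and she should choose her screening allele from that group.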